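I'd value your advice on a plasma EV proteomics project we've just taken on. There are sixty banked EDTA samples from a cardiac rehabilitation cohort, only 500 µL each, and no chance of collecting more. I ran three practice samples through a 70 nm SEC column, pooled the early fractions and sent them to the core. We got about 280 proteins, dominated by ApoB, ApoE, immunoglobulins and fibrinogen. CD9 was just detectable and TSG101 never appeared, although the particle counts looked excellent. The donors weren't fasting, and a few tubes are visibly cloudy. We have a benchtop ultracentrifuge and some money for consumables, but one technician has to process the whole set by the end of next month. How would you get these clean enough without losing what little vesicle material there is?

I'd pilot strong anion exchange magnetic bead capture (the Mag-Net method) with data-independent acquisition (DIA) at the core. It needs only about 100 µL of plasma, and one technician can process sixty samples in a week. Your excellent counts are probably mostly chylomicrons and VLDL, which overlap EVs in size, so more SEC won't help much.

1. Spend a week comparing beads with your current method on practice plasma, including cloudy samples. Judge by CD9, CD81, syntenin and flotillin intensity relative to ApoB, and by replicate agreement. Some ApoB will remain, and missing TSG101 alone isn't failure.

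2. Thaw each study sample once and spin at 2,500 × g for 15 minutes. Draw from beneath any fat layer, and refreeze the spare plasma in 100 µL aliquots.

3. Follow the published protocol, starting with 100 µL plasma, an equal volume of binding buffer and about 25 µL MagReSyn SAX beads. Wash gently, then lyse and digest on the beads to avoid transfer losses.

4. Randomize batches, keep each participant's samples together, and include pooled practice plasma in every batch. Book the instrument time now.

5. Record cloudiness and hemolysis, and track platelet proteins such as PF4. Meals, statins and antiplatelet drugs could all masquerade as rehabilitation effects.

The beads give an EV-enriched proteome, which suits biomarker discovery. If they disappoint, or you need stronger evidence that proteins are vesicular, combine an iodixanol density step with SEC. Density removes the light lipoproteins and SEC removes HDL and soluble protein, but expect lower recovery, more labor and use of most of each sample.

The simplest fallback is to pellet your SEC pool at 100,000 × g for about 90 minutes and lyse directly in the tube. Most triglyceride-rich particles stay in the supernatant. Skip the second wash, and mark the tube's outer wall because the pellet will be invisible.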